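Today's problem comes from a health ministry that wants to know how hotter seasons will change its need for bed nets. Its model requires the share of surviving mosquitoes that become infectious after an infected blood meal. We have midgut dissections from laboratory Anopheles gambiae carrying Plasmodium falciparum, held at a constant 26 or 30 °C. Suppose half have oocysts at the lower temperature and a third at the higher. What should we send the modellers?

Sending those fractions would overstate infectiousness at 30 °C about sevenfold, because heat keeps damaging infections after oocysts form. Multiply each by conversion, the probability that an oocyst-positive mosquito ever develops gland sporozoites. Conversion is nearly complete at moderate temperatures but collapses above 28 °C, to roughly one in seven at 30 °C. So send about 50% and 5%, carrying forward the uncertainty in both factors. Faster development cannot rescue failed infections. The hot figure rests on thin laboratory evidence, so before anyone orders nets, check it locally by dividing plateau gland prevalence by oocyst prevalence.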